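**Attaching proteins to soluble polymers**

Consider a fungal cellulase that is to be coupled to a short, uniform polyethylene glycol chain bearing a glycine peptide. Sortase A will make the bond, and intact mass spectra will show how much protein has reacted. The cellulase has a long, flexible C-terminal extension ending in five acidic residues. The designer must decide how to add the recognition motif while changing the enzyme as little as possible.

Place one glycine between the extension and the motif. Flexibility alone does not justify direct attachment, because acidic residues immediately upstream can make coupling sluggish and partial. With this minimal spacer, heptamutant sortase and abundant partner, budget about four hours at room temperature for most of the protein to react. A ten-residue glycine-serine spacer can reduce the wait to around half an hour, at the cost of more foreign sequence. These times are only lightly supported, so confirm them by following a small reaction containing the actual polymer at its working concentration.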